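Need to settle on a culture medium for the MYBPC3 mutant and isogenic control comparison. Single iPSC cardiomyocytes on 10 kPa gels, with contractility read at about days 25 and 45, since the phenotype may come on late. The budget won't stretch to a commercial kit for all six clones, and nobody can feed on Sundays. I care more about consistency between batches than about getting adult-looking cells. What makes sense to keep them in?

I'd keep all six clones in lactate purification medium: glucose-free RPMI 1640 with glutamine, B27 plus insulin and 4 mM sodium DL-lactate. It's affordable, and single cells returned to glucose can start stronger but weaken and die sooner. Results vary between labs and mutants may tolerate it differently, so first pilot one pair to day 45 against standard RPMI/B27, comparing force and survival. Detachment from the gels may still be your main limit.

Feed Monday, Wednesday and Friday, giving about 2 mL per six-well equivalent, or 3 mL on Fridays.

Reserve one B27 lot for the study, freeze single-use aliquots, and run each mutant alongside its control. Record at a fixed interval after feeding, say 24 hours.

RPMI contains only about 0.4 mM calcium, so contractions will be modest. For both readings, equilibrate for 20 to 30 minutes at 37°C in medium brought to 1.8 mM.

Low-glucose DMEM with albumin-bound fatty acids is worth trying if no phenotype appears by day 45, though it adds preparation variability.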